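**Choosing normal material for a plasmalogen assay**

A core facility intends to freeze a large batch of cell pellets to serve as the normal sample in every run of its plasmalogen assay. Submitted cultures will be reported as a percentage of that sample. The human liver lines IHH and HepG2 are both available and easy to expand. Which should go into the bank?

Use control primary skin fibroblasts. Either liver line could make deficient samples look normal. HepG2 can contain almost no plasmalogens. IHH can lack the import receptor PEX7, which impairs plasmalogen synthesis and α-oxidation while catalase staining and β-oxidation stay normal. Whether that applies outside one IHH-A5 stock remains open.

If you also need liver material, stain both lines for peroxisomal thiolase and catalase, and reject IHH if only thiolase is diffuse. Whatever the pattern, measure each candidate's plasmalogens against fibroblasts before freezing it. Bank the fibroblasts as your normal reference.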